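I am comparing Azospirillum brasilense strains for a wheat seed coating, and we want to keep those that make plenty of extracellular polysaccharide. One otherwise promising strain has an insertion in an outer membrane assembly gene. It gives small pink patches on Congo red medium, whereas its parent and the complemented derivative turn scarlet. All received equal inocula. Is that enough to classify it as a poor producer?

Those patches could also come from a normal producer that is being inhibited by the indicator. Faulty outer membrane assembly can make customary Congo red levels harmful, and sparse growth collects little color. Complementation would reverse either defect.

Begin with viability. Prepare three tenfold dilution series per strain and spread them on your medium made with and without Congo red. Express the titer on dye as a fraction of the dye-free titer. A clearly smaller fraction for the insertion strain than for its parent reveals sensitivity.

Then base the production ranking on calcofluor white and trypan blue, in separate plates. Reasonable opening doses are 50 µg/mL and 20 µg/mL respectively, but these come from Myxococcus work. Verify that your strains grow equally well and that the parent stains more strongly than a known nonproducer. Classify the candidate as a poor producer if both signals are weaker under those conditions.

Evidence for this artifact across species is thin. If your own counts and patch growth are unaffected by Congo red, toxicity is unlikely.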